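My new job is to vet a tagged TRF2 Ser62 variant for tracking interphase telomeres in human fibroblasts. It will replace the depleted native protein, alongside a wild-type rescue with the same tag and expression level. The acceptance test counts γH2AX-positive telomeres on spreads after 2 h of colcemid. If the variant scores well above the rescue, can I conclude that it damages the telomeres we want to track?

The tag is what everyone will blame, but both proteins carry it, so it can't by itself explain a difference.

What bothers me is that the test assigns a time to damage without observing that time. It assumes that the harvest ends before the harvest can do any harm. A grace period like that belongs to the system in which it was established, and swapping a protective component may shorten it. Damage made during collection then gets recorded as having been there all along.

With ordinary shelterin, arrested cells have about four hours before their telomeres become deprotected. Some Ser62 mutants show metaphase foci by two hours despite protecting interphase telomeres, apparently because that period has shrunk. My whole excess could be mitotic, and I'd reject the construct for an interphase fault it doesn't have.

A high 2 h count therefore stays unassigned until I've looked at interphase itself. I'll fix untreated cells and score 45 nuclei per line, alongside 15 spreads, in each of three biological replicates. I'll include control and knockdown-plus-vector cells, because I need to see nuclear foci rise on depletion and fall on rescue. The variant gets compared with the rescue within each assay. I won't subtract nuclei from spreads, which resolve sister telomeres differently.

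If the nuclei show an excess, the interphase concern is real. If only the spreads do, I'll report probable accelerated mitotic deprotection, with no detectable interphase defect.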